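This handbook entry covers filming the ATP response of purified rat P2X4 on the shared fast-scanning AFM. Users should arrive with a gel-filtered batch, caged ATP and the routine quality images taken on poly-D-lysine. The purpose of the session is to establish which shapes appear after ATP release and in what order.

1. Switch to uncoated mica, because poly-D-lysine can stretch a seconds-long response into minutes.
2. Weaken adsorption with 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes, then rinse into calcium-free imaging buffer and adsorb the receptor.
3. Photolyze 200 µM caged ATP during scanning to capture early shapes.
4. Allow wandering, and align and average about ten particles per time point to restore clarity.
5. If responses lag, check receptors in a supported bilayer before increasing ATP, since the surface effect is plausible but incompletely established.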